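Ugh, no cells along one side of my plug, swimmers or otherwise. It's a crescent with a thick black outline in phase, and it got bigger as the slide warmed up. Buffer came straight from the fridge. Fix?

That's an air bubble. Cold buffer releases dissolved gas as it warms, enlarging any pocket trapped against the plug.

Make a fresh slide with everything at assay temperature. The quick way is to warm the buffer to 37°C with the cap loose, swirl well, and let it cool before adding cells. Fill slowly from one side, leave the other open, and stop at the pipette's first stop. If air still catches, use a smaller, rounder plug and tilt the outlet upwards. Avoid thorough degassing, since the cells need oxygen to swim well.

Don't quantify this slide, even on the clear side, because bubbles distort the gradient and attract aerotactic cells. Leave tomorrow's buffer on the bench tonight.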